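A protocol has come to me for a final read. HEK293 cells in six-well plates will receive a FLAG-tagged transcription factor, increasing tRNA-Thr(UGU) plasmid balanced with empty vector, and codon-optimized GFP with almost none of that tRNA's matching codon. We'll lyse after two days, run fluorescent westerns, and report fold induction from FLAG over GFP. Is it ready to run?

The calculation relies on a control that is exposed to the treatment and presumed immune because of its design. If such a control responds anyway, every normalized value shifts in the opposite direction. I remember a yeast DNA repair assay whose control plasmid needs no repair, and so ought to work in any strain. Yet it can yield no colonies in mutants short of the helicase Pif1, probably because it carries telomere repeats, and a depressed control count inflates apparent repair.

Here I'd expect the reverse error. Adding a scarce tRNA could lift GFP, and if GFP doubled, a fourfold induction would go into our figure as twofold.

The codon table offers no protection: tRNA-Thr(UGU) is known to increase optimized GFP in these cells, though the mechanism is unsettled. So the protocol needs amending. I'll add a total protein stain, divide FLAG and GFP by it separately, and compare each with its empty-vector value. I'll add a GFP titration without the transcription factor, plus an unrelated tRNA for specificity. We'll average independent transfections to cover variable delivery, and GFP stays out of the denominator unless it proves flat across doses.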